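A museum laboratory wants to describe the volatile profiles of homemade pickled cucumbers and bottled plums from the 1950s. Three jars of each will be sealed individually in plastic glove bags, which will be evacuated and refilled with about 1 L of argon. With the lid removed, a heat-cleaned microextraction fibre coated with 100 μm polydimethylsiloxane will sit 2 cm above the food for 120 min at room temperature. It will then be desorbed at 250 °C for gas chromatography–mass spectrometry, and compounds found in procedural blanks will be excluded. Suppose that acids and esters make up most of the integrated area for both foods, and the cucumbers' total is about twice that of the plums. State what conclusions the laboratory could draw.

Think of a volatile molecule in one of your jars. It stays sealed in while the bag is evacuated, then meets argon at room temperature, so it has little opportunity to oxidise or react. Over two hours it must leave the food, cross the gas and enter the coating. Small molecules load the fibre quickly, while heavier ones may still be accumulating when you withdraw it. Incomplete equilibration is therefore plausible, but you don't need equilibrium to describe a profile under fixed conditions. Both foods get the same time and geometry, and it would take a large difference in their release rates for timing alone to create a twofold gap.

The molecule's preference for food or fibre matters more. An ester enters polydimethylsiloxane readily, whereas a small polar acid tends to stay in the brine or syrup, depending on pH, salt and sugar. These preferences and the detector responses vary by well over twofold, so peak areas cannot be read as concentrations. They don't undermine the identifications, though, and prominent acids on this nonpolar coating are good evidence that acids really are present in quantity.

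You can conclude that acids and esters dominate the blank-filtered volatile profiles recovered from both foods, and that the cucumbers gave about twice the total signal under these conditions. That is chemically reasonable for pickled and long-stored produce. Report the compounds and relative areas as the jars' present-day profiles, without claiming that the cucumbers contain twice the mass of volatiles or that either food had this profile in the 1950s.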